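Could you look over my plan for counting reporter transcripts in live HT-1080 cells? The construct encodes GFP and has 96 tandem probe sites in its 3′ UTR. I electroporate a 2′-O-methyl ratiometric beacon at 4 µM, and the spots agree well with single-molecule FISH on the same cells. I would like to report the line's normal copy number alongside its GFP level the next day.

Revisit the dose first. At about 1.6 µM and above, these beacons can raise their target's mRNA and protein in some lines. FISH agreement cannot reveal this, because both methods count the same altered pool.

Titrate from 0.05 to 5 µM, fix at 5 hours, and find where the fraction of FISH spots matched by beacons plateaus. Separately, compare quantitative RT-PCR and GFP flow cytometry with cells electroporated without probe, at 24 hours and your imaging time. Use the lowest plateau dose that changes neither, probably around 0.4-0.8 µM.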